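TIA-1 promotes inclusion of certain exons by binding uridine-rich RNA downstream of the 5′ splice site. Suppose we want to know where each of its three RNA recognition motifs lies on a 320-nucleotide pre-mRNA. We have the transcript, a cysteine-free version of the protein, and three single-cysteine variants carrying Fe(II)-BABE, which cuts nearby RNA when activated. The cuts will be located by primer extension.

Carry out the cleavage in dilute nuclear extract, with about ten conjugate molecules per RNA. Plain buffer seems safer because extracts scavenge radicals, but bare pre-mRNA presents many weak sites at which TIA-1 can bind and cut. Extract proteins probably cover these, which can more than repay the radicals lost.

Combine heated, snap-cooled RNA (0.1 µM) with 9% splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate in 20 mM HEPES-KOH (pH 7.4), 100 mM KCl and 2.5 mM MgCl₂. Bind conjugate at 0.9 and 1.2 µM for 30–45 minutes at 30°C. Chill, then cleave on ice for 10 minutes with 5 mM fresh ascorbic acid and 0.025% H₂O₂. Stop with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol.

After primer extension, normalize to invariant bands and divide by a control containing mock-conjugated cysteine-free protein and extract. Ratios of at least 2 are strong, while those of 1.2–2 need replication. Evidence for the benefit is limited and qualitative, so titrate with and without extract and keep the condition with the highest reproducible ratios.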